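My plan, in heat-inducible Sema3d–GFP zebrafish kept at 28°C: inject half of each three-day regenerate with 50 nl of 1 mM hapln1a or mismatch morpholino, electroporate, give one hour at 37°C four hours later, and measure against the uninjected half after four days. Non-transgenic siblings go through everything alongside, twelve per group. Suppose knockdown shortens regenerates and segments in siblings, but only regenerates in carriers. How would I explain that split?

My first thought is that heat could slow growth or weaken the morpholino and so mimic rescue. But siblings get the same hour at 37°C and still show both defects. Heat would have to act selectively in carriers, and only on segments, which is implausible.

Next I ask what each injected half is compared with. In carriers, the uninjected half also receives Sema3d, so the ratio measures what knockdown costs when Sema3d is abundant. A shortened reference half could disguise a defect, but Sema3d is expected to suppress joint formation and lengthen segments. I doubt that explanation, and raw lengths in uninjected halves and mismatch carriers would expose it.

The two measurements also cover different periods. A joint's position can be settled during a short window, whereas regenerate length accumulates over all four days. If one pulse supplies extra Sema3d for roughly a day while knockdown lasts several, even complete restoration of growth during that day might recover only a quarter to a third of the deficit. That limits what I can conclude from the failure to rescue length.

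I would explain the split as a real, partial rescue. Extra Sema3d compensates for Hapln1a loss in joint spacing, consistent with Sema3d acting downstream of Hapln1a or alongside it, but one pulse is insufficient to restore outgrowth. Growth may need longer or stronger signalling, or other functions of the Hapln1a matrix. I would try daily heat shocks before calling the growth defect independent of Sema3d.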